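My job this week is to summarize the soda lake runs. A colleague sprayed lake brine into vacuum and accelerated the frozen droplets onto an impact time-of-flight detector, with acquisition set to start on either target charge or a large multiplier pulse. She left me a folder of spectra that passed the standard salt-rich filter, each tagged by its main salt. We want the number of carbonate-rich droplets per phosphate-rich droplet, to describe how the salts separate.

Two ways of starting means that this folder may already be selective. When the sodium pulse starts acquisition, Na⁺ itself goes unrecorded. A carbonate droplet still passes the filter on its clusters, whereas a phosphate droplet may never reach my folder. Dividing the tag totals would then exaggerate carbonate.

So I'll first sort by trigger, looking for the early lines wherever the log is unclear. If a share f started on target charge and all k phosphates are among them, chance would produce that with probability f^k. If only most are, I need the binomial tail.

Given a strong association, I'll recount both salts in the charge-triggered spectra alone and divide those counts. Scaling the raw ratio by f would only approximate this. I'll show the raw ratio too, marked as probably high.

I am assuming that both salts fire the charge trigger equally often, and the evidence for this kind of loss is slim. Trimming complete spectra just past sodium and refiltering them will show me whether our filter really drops phosphates.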